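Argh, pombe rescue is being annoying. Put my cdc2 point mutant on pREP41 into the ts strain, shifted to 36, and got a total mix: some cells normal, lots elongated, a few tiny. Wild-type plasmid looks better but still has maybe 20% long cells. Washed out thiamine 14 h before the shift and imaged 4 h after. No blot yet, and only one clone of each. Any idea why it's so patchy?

My bet is plasmid variation, made worse by incomplete induction. pREP plasmids vary widely in copy number and are lost often, even under selection. Cells with too little Cdc2 arrest and elongate at 36, so 20% long cells with wild type is unsurprising. Also, nmt41 needs roughly 16 to 20 hours to induce fully, so you shifted while expression was still rising.

Repeat with three or four transformants each, plus empty vector. Wash three times, grow in EMM without leucine or thiamine for 22 to 24 hours at 25, keeping cells in log phase, then shift. Blot at that point, remembering that an untagged construct will run with the host's Cdc2.

Keep half of each culture at 25, with and without thiamine. If the mutant produces extra long cells on induction even there, it is probably dominant negative. Tiny dividing cells would suggest premature mitosis, so stain with DAPI and calcofluor and measure length at septation in about 50 cells. Tiny cells without septa may simply be starved.

If it stays patchy, or you want to quantify the phenotype, integrate a single copy under the cdc2 promoter at leu1 using pJK148. That should remove most of the scatter. I wouldn't call the mutant a partial rescue before then. If rescue is still weak and your mutation affects cyclin binding, leftover ts Cdc2 might be outcompeting it. That doesn't happen with every ts protein, so check by testing the mutant as the only copy at 36.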